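An immunologist would naturally assume that antibody caught in a nanovial, a tiny open cup holding one cell, came from its occupant. During bulk loading, however, antibody crosses the shared liquid and sticks in other cups. Cells that secrete none then appear to be secretors.

An imaging scientist might likewise assume that radioactivity marks the injected cells that were loaded with it. But metal freed from dying cells collects in bone, so scans overstate migration there. In each case, a signal escapes and is retained somewhere else.

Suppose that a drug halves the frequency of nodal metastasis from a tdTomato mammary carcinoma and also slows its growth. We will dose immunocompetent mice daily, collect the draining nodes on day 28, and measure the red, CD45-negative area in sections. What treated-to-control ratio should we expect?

The measurement equates label with cells after weeks in which the two could separate. Wherever freed label is trapped, it adds signal that no local source accounts for.

| Part | Nanovials | Scans | Node |
|---|---|---|---|
| Source | Secreting cell | Injected cells | Primary tumour |
| Traveller | Antibody | Metal | tdTomato |
| Trap | Another cup | Bone | Follicular dendritic cells (FDCs) |

A similar trapped signal in both groups pulls the ratio towards one, so a useful drug could be dismissed. The fixed collection day also mixes slower growth with reduced spread, leaving no dependable numerical prediction.

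In immunocompetent mice, FDC networks retain tumour-derived tdTomato regardless of metastasis, and excluding CD45-positive cells leaves them in. Collect nodes when the primaries reach matched sizes, recording weight and elapsed days. Stain at least three separated levels for CD21/35, which marks FDCs, and IgD, which outlines follicles. Remove network signal and macrophage puncta, and confirm intact, nucleated tumour cells while blinded. Calculate burden as 100 × summed confirmed tumour area / summed node area.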